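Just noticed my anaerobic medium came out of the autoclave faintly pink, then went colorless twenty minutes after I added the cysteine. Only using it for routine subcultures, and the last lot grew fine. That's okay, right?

Yes, that's fine, so go ahead and use it. The pink is the resazurin indicator showing that the medium wasn't fully reduced yet, which is normal before the reductant goes in. Cysteine works fairly slowly, so clearing in twenty minutes is just what you'd expect.

Glance at each bottle before inoculating, and set aside any that have turned pink again, since that usually means a leaking stopper. A brief blush after inoculation is also fine as long as it fades.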